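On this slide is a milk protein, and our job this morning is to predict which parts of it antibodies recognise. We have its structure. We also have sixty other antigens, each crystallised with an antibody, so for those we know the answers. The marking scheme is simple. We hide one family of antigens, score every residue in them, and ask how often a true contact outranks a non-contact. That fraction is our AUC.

Keep the buried residues in your background counts. That is the decision to remember. Anything within four ångströms of antibody goes in the epitope pile, and absolutely everything else goes in the other. Down-weight redundant antigens, add pseudocounts, and for each amino acid take the log of its epitope frequency over its background frequency.

Now, somebody will object that antibodies cannot reach the core. Quite so, but look at our marking scheme. The core is on the exam! Its composition is distinctive, whereas epitopes look rather like the remaining surface. Filter it away and your table is left with the faint contrast. Could you bolt exposure on afterwards? You could, but you should not expect to win everything back.

Next, stand on each residue and total the logs around it, out to about twenty-two ångströms between alpha carbons, letting the weights fall linearly from one to 0.2. Blend in exposure for a small bonus, tuning on training families only. And if the exam ever covers just surface residues, test both backgrounds afresh.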